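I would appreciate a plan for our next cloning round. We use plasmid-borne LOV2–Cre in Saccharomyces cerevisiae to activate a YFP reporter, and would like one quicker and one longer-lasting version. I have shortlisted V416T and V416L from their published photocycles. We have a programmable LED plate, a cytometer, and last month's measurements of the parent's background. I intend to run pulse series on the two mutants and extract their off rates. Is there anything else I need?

You need fresh dark measurements before any pulse series. Expect both mutants to have more background than the parent. Changing recovery in either direction often harms caging, and excision during preculture never reverses. This rests on one fusion, with mixed findings from other labs, so verify it in your strain.

1. Widen the shortlist, since you could lose both candidates. T418S is worth adding as a faster option.

2. Grow every candidate alongside the parent for identical times, then compare dark and illuminated aliquots. Drop those with substantial dark YFP or no light response. This is the decisive step.

3. Hold one temperature throughout, and find the conversion plateau under prolonged light. Plasmid loss can leave it at around 70–90%. List the dark fraction separately from induction, which is (light − dark)/(ceiling − dark).

4. Give the remaining variants 10- and 60-second cycles with 10–50% illumination. A quicker variant should trail the parent when gaps are long and approach it when they are short. A deficit under every schedule suggests a weaker enzyme.

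5. Fit the fusion's own kinetics using dp/dt = kon(1 − p) − koff·p for the active fraction p. Scale kon with intensity, using about one per second for bright light and zero in darkness. Assuming saturated DNA sites, set R = R0 × Σ C(4,k)·p^k·(1 − p)^(4 − k), summing k from x to 4, where x is the number of active subunits required. Predicted induction is 1 − exp(−∫R dt). Give each variant its own koff and R0. Leaky variants violate this model.

6. Refit with x from one to four, and see whether the parent's deactivation takes a plausible tens of seconds. Report koff relative to the parent, as absolute values move with x.

Do not be surprised if a tenfold change in the isolated domain becomes only about twofold in your enzyme.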